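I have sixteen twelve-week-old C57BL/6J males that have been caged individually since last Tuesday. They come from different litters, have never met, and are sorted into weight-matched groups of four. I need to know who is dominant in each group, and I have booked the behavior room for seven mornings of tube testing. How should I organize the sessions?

Postpone that booking by about six days. With tube contact alone, strangers will probably still be trading places after a week. First give every pair two 30-to-60-minute meetings under dim red light, one in each male's cage, so territorial relationships can develop. Record each mouse's fraction of the pair's defensive time. Higher fractions forecast lower rank, whereas attacks and weight tell you little. Then use your seven mornings for two oppositely ordered round robins each, requiring four consecutive matching rankings. Other labs' experience is mixed, so test your repeat wins against chance.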